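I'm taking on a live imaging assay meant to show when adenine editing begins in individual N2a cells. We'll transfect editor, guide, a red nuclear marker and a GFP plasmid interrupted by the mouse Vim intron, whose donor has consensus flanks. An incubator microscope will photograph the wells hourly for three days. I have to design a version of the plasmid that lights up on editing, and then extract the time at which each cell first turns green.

Most people would change the first intron base to adenine and let the editor change it back. But this intron with consensus flanks still gives fluorescence from plasmids in N2a cells after any single donor substitution. I could end up timing the arrival of reporter expression and calling it editing.

Why does it stay on? The tolerance depends on the flanks, and altering both can silence even a canonical donor. Strong flanks probably preserve U1 pairing, and high plasmid copy number may raise inefficient splicing above the detection threshold. Neither explanation is established, and some single mutants may simply splice well. Whichever is right, a microscope will be looking at the same fluorescent cells, and I need to change both donor bases.

I'll begin with several double mutants that have adenine at position one and a substitution at position two. One adenine edit will turn each into a tolerated single mutant. After checking the guide and editing window, I'll clone those products directly, along with likely bystander products, since an edit in the adjacent exon can abolish fluorescence.

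Then I'll transfect each separately in triplicate with the red marker and no editor, including parent and marker-only wells. At three days I'll compare percent green and intensity per cell, using the exposure intended for the movies. I want a bright parent, an off state at background and a strong on state. Not every double mutant is guaranteed dark, and if they all glow I'll check my threshold and look for splicing-independent fluorescence. This comparison selects a sensor without telling me why single mutants shine.

For the movies, I'll keep no-editor wells alongside and record each cell's first sustained rise above background, remembering that expression and maturation lag behind the edit. I'll film the double mutant whose edited product separates from it most clearly.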